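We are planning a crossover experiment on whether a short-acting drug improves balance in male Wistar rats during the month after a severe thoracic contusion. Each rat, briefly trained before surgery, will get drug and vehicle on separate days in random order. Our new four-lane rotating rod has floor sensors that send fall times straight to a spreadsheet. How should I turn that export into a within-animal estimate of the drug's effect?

Add a camera first. Some rats with this injury never grip the rod, through unwillingness or inability, and a floor sensor cannot distinguish that from trying and falling. Pairing won't resolve it either, since one gripless session can mimic a drug response.

Predefine an attempt as a forepaw grasp, fix the analysis rule, and have attempts scored blind. Calculate drug-minus-vehicle differences with and without non-attempt zeros. Should retries succeed, or locomotion, weight, pain and grip all match rats that stay on, try marking persistent non-attempts missing. Without that evidence, base your estimate on all sessions.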